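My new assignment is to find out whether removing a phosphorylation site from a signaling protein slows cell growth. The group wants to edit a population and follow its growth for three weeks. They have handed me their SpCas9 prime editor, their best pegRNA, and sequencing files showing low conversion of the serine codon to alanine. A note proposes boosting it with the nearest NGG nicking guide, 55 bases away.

The growth curve will only be interpretable if few cells lose the protein altogether. The proposed guide recognizes the original allele, so its nick can coincide with the pegRNA's and leave frameshifts that mimic the effect I am looking for.

Could the second nick depend on the alanine codon being there? No NGG target reaches it, but ordinary SpCas9 has some activity at NAG, which roughly doubles my options. I'll build the alanine allele and inspect the strand opposite the pegRNA protospacer for both motifs. Any 20-base target that the edit alters, or supplies with a PAM, is a PE3b candidate, regardless of nick spacing. New PAMs and changes near the PAM go first, because distal mismatches discriminate poorly.

I shouldn't assume success. The case for NAG is slender, and a single changed base may not be very selective. Before starting any growth curves, I'll set an indel limit and sequence replicates with untreated and pegRNA-only controls. A candidate must stay within that limit and increase correct, indel-free reads. The distant guide is my backup and faces the same test.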